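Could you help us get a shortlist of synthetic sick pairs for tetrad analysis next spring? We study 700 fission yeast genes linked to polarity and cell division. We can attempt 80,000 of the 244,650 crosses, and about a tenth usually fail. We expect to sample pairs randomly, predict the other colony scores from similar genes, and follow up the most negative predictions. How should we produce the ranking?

Your shortlist depends on finding the right neighbors, so change the crosses first. At roughly 29% usable coverage, scattering leaves two genes about 700 × 0.29², or 60, shared partners. With over half the map missing, a common panel can predict better, probably because it increases that overlap.

1. Reports conflict, so compare both layouts by repeatedly masking a similar dense map, if you have one.
2. Cross 122 randomly chosen genes with all others, including each other. These 77,897 attempts leave about 100 shared partners after failures. Use the remaining attempts on random outside pairs, solely for validation.
3. Rank neighbors by Euclidean distance, adjusted for the number of shared partners.
4. For each pair A–B, take A's scores with B's five nearest neighbors measured against A, and the converse five. Add 25 scores between their neighbors, moving down the rankings past gaps. Fit a linear regression on these 35 features.
5. Check the correlation between predictions and validation scores, then shortlist the most negative predictions.

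Genes resembling no panel member may be predicted poorly, so their absence from your shortlist means little.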